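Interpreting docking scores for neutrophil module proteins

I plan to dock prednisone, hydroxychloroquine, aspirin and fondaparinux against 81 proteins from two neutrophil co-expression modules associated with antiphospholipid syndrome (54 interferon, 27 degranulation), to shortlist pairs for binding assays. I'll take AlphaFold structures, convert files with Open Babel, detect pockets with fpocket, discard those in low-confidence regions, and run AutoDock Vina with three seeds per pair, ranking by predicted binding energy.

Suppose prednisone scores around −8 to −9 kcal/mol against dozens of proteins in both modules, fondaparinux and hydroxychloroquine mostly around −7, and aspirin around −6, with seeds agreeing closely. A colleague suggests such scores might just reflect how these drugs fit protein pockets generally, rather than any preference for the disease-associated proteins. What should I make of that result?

Let's follow prednisone into a pocket. It arrives as a rigid, largely hydrophobic steroid, collects contact rewards from almost any cavity of the right size, and pays little for flexibility. Aspirin is small and makes fewer contacts. Hydroxychloroquine and fondaparinux pay for their rotatable bonds, and Vina has no explicit electrostatics for fondaparinux's sulfates. We have roughly predicted your ranking without naming a protein.

Is that generic effect large enough? It need only explain 2 to 3 kcal/mol between drugs, which size and flexibility readily supply, while Vina's own error is roughly 2 kcal/mol. Similar scores across dozens of unrelated proteins point the same way. Agreeing seeds tell us only that the search is reproducible.

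We should also ask whether the docked molecule ever meets these proteins. After swallowing, prednisone is largely converted to active prednisolone within an hour or two. Aspirin becomes salicylate within tens of minutes and inhibits cyclooxygenase covalently. Hydroxychloroquine accumulates, protonated, in lysosomes, and fondaparinux stays mostly outside cells. That doesn't cause the score pattern, but it could disqualify many pairs.

So your colleague is very likely right, and we have no evidence of preference for these modules. Before shortlisting, we should dock the same drugs, plus prednisolone and salicylate, against unrelated proteins matched for pocket size and hydrophobicity, and rank each pair against that drug's own background. We should expect the distributions to overlap heavily. If known pairs, such as prednisolone with the glucocorticoid receptor, stand out, we can take similarly exceptional, physically accessible pairs into binding assays.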